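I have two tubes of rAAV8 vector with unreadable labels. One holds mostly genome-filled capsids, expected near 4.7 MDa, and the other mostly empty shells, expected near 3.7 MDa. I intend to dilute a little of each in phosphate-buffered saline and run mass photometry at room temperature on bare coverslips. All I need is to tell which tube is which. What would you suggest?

Your plan will work as it stands. Trouble with this setup begins when someone uses counts below 2 MDa to judge degradation, because unheated full rAAV8 on bare glass in that buffer shows a broad signal there even when ultracentrifugation reveals no pieces. You are only identifying tubes, and your answer lies in two main peaks about 1 MDa apart, both well above that region. Whatever the lighter counts come from, they will not swap those peaks.

Calibrate the instrument with your normal high-mass standard. Dilute each sample enough that individual landings are well separated, and record your usual movie on a clean coverslip. Set one window around 3.7 MDa and another around 4.7 MDa, without overlap, and use the same limits for both tubes. Then divide the count in the heavier window by the sum of the two windows. Leave any low-mass events unnamed and outside the calculation.

Label the tube dominated by the heavier peak as full and the other as empty, and carry on with your work.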